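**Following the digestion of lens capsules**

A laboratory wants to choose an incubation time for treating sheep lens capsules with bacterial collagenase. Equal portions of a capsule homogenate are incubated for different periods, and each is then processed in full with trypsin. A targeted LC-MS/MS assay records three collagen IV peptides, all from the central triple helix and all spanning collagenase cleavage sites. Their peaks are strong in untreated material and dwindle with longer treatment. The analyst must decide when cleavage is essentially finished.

The natural interpretation is that the peaks fall because collagenase destroys the stretches being measured. Before adopting it, consider which parts of the protein contribute to the measurement.

Expecting collagen IV to fade is unsafe when peak areas are summed across the whole protein. In complete collagenase and trypsin digests of retinal vessel membranes, it remains one of the largest signals, probably because its resistant NC1 domains supply intense peptides. This assay, however, records only helical peptides that contain cleavage sites. NC1 peptides are present in the vial but add nothing to the selected peaks. The natural interpretation applies, and an ordinary disappearance curve is appropriate.

1. Stop collagenase in the same way at every time point, for example with EDTA in excess of the calcium present, followed by heating. Include a control incubated without collagenase.
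2. Denature, reduce, alkylate and trypsinize all portions identically. Add equal amounts of an isotope-labeled standard for each target before desalting.
3. Integrate each target peak and divide its area by that of its standard.
4. Calculate the percentage remaining as 100 × ratio at that time / ratio in untreated material.
5. Plot the three peptides separately, since different sites may be cut at different rates. Confirm that the control stays steady.
6. Choose the earliest time at which all three curves reach a low plateau, judged against the scatter among replicate digests. If they are still falling at the last point, extend the series.

Report the result as the time needed to cleave the monitored helical regions under these conditions. It does not show that every part of collagen IV has been degraded or that the capsules have dissolved. If dissolution also matters, check it by centrifugation and microscopy.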